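Picture a western blot on which the total GSK3β band is fainter in the lane treated with its inhibitor, CHIR99021. The drug can lower the protein's abundance, and nobody knows why. Divide an unchanged phosphorylated band by that total, and you will announce phosphorylation that never happened.

Now picture an RNA sequencing table, with every count divided by its sample's library size. Genes that don't keep pace with library size acquire a trend, and two such genes can look related. In each case, the quantity we divided by had a story of its own.

Take that to the cytometer.

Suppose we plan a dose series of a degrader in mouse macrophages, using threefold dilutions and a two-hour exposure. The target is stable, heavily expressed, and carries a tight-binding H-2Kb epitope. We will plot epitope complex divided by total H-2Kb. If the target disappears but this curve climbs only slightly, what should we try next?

Before buying another compound, notice that our denominator gets dosed too. If it follows the numerator upward, the curve flattens. Total H-2Kb is our total GSK3β, moving the other way, and we might wrongly decide that degradation barely helps presentation.

Why upward? The analogies can't tell you. Class I molecules are probably held back by a lack of peptides, so destroying one abundant protein can increase the entire presenting allotype. We know that from only one macrophage line, so look for yourself. Plot complex and total separately against dose. Repeat with antigen-free cells, subtract their background from the complex signal, and stain H-2Db, which doesn't bind this epitope. If H-2Kb climbs only where antigen is present and H-2Db holds still, treat that climb as part of the response, and leave the complex signal undivided.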